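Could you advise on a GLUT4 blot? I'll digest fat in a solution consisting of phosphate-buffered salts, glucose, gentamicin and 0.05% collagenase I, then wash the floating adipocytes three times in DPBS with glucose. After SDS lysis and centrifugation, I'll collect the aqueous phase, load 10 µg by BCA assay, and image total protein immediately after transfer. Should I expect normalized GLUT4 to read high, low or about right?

Lipid interference with BCA is the familiar concern, but collecting the aqueous phase limits it, and normalizing to the lane's stain corrects for the uneven loading that remains.

More interesting is your denominator, which responds to protein of any origin. An indiscriminate measurement runs high when something from the preparation is counted along with the sample. With adipocytes, that is usually BSA from the digestion. It persists through extra washes, lowers normalized expression, and can give a false band at 60–65 kDa, just above GLUT4. This is why it is best omitted when cells go directly to lysis.

For that to happen, though, BSA must enter somewhere, and none of your solutions contains it. Yours are the conditions under which total protein is a good reference, and 10 µg is a suitable load. Expect it to read about right. Run the blot as described and divide each GLUT4 signal by its lane's total stain.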